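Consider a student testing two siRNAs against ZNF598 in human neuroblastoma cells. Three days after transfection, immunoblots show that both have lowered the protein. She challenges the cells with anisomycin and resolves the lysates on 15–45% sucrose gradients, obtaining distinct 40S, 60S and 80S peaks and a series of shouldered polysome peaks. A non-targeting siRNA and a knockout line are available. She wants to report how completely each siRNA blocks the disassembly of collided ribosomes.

Score the shift from polysomes into both 60S and 80S, and report the shoulders separately. These shoulders are halfmers, mRNAs bearing an extra 40S subunit. Splitting can create them, but anisomycin also induces them in ZNF598-knockout cells, possibly through queued initiation complexes, although that is unproven. A score drawing half its signal from unchanged halfmers would show a complete block as 50%. Knockout normalisation cannot rescue a halfmer readout, because its denominator would be close to zero.

First, profile non-targeting, knockdown and knockout cells with and without anisomycin, in biological replicates. Begin near 500 nM and run a time course to find the widest separation between the controls.

Second, integrate polysomes, 60S and 80S as fractions of total ribosomal absorbance, excluding shoulders by a fixed rule. Under stress, ZNF598 loss should leave polysomes higher and both 60S and 80S lower than in the control. Retain 80S even though a simple splitting model would omit it.

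Third, calculate Δ for each fraction by subtracting its matched unstressed value from its anisomycin value. Percentage inhibition is then 100 × (Δnon-targeting − ΔsiRNA)/(Δnon-targeting − Δknockout). Use the measured knockout response, which may not be zero.

Fourth, average the measurements whose control separation clearly exceeds replicate noise. They describe a single redistribution and should agree, so take uncertainty from the biological replicates and not from the three regions.

Finally, examine the unstressed profiles, since reduced ribosome loading can mimic inhibition. If they have shifted, assess elongation by harringtonine runoff with puromycin labelling, because the polysome-to-monosome ratio cannot establish speed. Also transfect the knockout, where any ZNF598-dependent effect should vanish.

The directions of change are supported only by genetic deletion in one neuroblastoma line. The student should confirm them in her own controls, treat the composite as provisional, and avoid assuming that it tracks protein abundance linearly.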